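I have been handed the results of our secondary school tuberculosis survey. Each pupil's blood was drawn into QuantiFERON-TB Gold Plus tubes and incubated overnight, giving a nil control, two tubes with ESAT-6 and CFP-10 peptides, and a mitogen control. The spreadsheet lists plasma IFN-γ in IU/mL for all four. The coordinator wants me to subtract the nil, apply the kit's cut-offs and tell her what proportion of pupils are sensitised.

Before subtracting anything, I should ask what was measured. Subtraction can badly overcount sensitisation when the readout is CD154 alone on thawed cells stimulated overnight. That marker can have high non-specific background, so a positive remainder may be noise or unrelated activation. The evidence is limited and laboratories differ, so with such data I would check IGRA-negative donors and base my calls on cytokine-positive cells.

These numbers, though, are secreted IFN-γ from a standard interferon-gamma release assay (IGRA). CD154 contributes nothing to them, and the cut-offs were established for this very procedure. The coordinator's plan is right, and I will follow it.

1. I will confirm that each ELISA plate's standard curve passed the kit's quality criteria and that incubation lasted 16 to 24 hours.
2. For each pupil, I will subtract the nil value from TB1, TB2 and mitogen.
3. I will mark any sample with a nil above 8.0 IU/mL as indeterminate.
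4. Among the rest, I will call a pupil positive if either corrected antigen value is at least 0.35 IU/mL and at least 25% of the nil.
5. If neither antigen tube qualifies, I will call the pupil negative, provided the corrected mitogen value is at least 0.5 IU/mL. Otherwise the result is indeterminate.
6. I will divide the positives by the number of valid results, give a 95% confidence interval that allows for any sampling by school, and list the indeterminate results separately.

My report will give this as the proportion who are IGRA-positive, which is the usual measure of sensitisation. It does not tell us who has active disease, so positive pupils will go through the survey's normal clinical follow-up.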